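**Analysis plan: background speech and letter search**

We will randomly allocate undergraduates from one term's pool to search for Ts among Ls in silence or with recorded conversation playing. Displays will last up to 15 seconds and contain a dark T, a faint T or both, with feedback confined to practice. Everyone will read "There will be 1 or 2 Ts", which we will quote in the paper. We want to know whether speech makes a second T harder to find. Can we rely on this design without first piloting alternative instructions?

**Decision.** Yes. A shared instruction removes wording as a difference between the groups, so this comparison needs no wording pilot.

**Rationale.** In this kind of task, students told "1 or 2" search longer while they have found nothing and detect more lone targets than those told "0, 1, or 2". They find both members of a pair about equally often, so their estimated subsequent search miss (SSM) effect can be roughly triple. Wording is the probable explanation, although differences in recruitment period and project have not been excluded. Our groups will share all three.

**Procedure and analysis.**

1. We will use the same statement about target numbers on screen, in the spoken briefing and in answers to questions. Displays and time limits will also match.
2. For each participant, we will calculate the hit rate for dark Ts alone, the hit rate for faint Ts alone, and the proportion of pairs in which both are found.
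3. We will multiply the first two rates to obtain the baseline, then subtract the third to obtain SSM.
4. We will estimate group differences, with confidence intervals, in the baseline, pair accuracy and SSM. Testing SSM alone would be inadequate, because speech could itself change lone-target performance.
5. We will read larger SSM with a similar baseline and lower pair accuracy as poorer second-target detection. We will describe larger SSM with a higher baseline and similar pair accuracy as a change in lone-target detection. If both components move, we will give each one's contribution.
6. We will report the instruction verbatim, with single-target and dual-target accuracy listed separately.

**Scope.** Our estimates will describe searchers who know that a target is present, which is the expectation we intend to study. Any comparison with published values will begin with their instructions and baselines. We will proceed with two groups and one script.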